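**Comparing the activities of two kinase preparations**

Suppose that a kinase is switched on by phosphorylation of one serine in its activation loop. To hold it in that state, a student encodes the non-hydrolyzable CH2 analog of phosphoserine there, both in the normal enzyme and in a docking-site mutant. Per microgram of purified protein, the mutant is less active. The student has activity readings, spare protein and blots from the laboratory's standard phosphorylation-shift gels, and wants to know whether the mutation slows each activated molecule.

The answer depends on how much of each preparation carries the analog. Blots timed to resolve phosphoserine from serine may understate this amount and so inflate the activity per modified molecule. Although pKa reasoning predicts a modest Phos-tag shift, the analog can run far above both forms and become diffuse during long runs.

Repeat the measurement with a shorter separation, beginning with an 8% Phos-tag gel at 25 mA for about 100–120 minutes. Allow serine and phosphoserine to co-migrate. Because no general shift size is established, include standards of all three forms, along with no-analog controls and wild-type kinase from the same cells to reveal native phosphorylation. Transfer the full resolving gel and locate the high band that matches the analog standard and requires supplementation. Confirm its residue by tandem mass spectrometry.

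For each preparation, calculate f = upper / (upper + lower). Provided that the lower-band material has negligible activity, the rate per activated molecule is the measured rate / (f × total enzyme). Compare the enzymes on that basis.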